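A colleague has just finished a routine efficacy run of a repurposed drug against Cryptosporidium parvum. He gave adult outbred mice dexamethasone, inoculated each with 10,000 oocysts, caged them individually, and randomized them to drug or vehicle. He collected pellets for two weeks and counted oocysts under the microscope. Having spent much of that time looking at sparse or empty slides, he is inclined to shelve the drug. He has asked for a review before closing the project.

Repeat the experiment with four mice per cage before judging the drug. Individual caging prevents cross-infection and provides independent replicates, but it can also weaken the infection. Expect roughly 55–60% of isolated mice to shed, against 90–95% in fours, with output several times to tens of times lower. If vehicle animals barely shed, even a good drug has little to reduce.

The cause is unknown, and the effect's size is uncertain because the evidence comes from one laboratory. The repeat should proceed as follows.

1. Run a pilot in fours to estimate shedding frequency, intensity and variance. Do not borrow these from the isolated animals.
2. Calculate the sample size for independent mice and multiply by 1 + (m − 1)ρ, where m is mice per cage and ρ is the within-cage correlation. With fours and ρ = 0.3, ten per arm becomes 19, rounded up to five cages. Try several correlations and add cages as needed.
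3. Order one shipment, or block by shipment, because gut microbiota vary between lots. Randomize whole cages and keep group size equal throughout. Pairs may not behave like fours.
4. Mark every mouse and sample it repeatedly, directly or during about ten minutes in a clean beaker. Cagemates can range from undetectable to lethal infection, and sharing a cage need not equalize their microbiota.
5. Verify a subset of microscopy counts, including negatives, by quantitative PCR or flow cytometry.
6. Average each mouse's counts over time, retaining nonshedders. Analyze log(mean + 1) using cage means or a random cage effect.
7. Confirm that controls reached the planned frequency and intensity before interpreting efficacy. Report housing, separations and deaths.

If individual cages are unavoidable, he should plan for a little over half the controls shedding, and check power at 40% and with much lower counts. That housing remains reasonable if his own controls prove to shed reliably in it.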